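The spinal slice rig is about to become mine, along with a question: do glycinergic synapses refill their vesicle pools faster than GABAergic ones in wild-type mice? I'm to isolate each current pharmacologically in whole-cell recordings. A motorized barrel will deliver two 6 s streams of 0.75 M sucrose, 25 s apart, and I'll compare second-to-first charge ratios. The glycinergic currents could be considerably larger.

I need to know whether my electrical connection stays constant. In cultured mouse hippocampal neurons deficient in synaptotagmin-1, -7 or both, pipette-to-cell resistance roughly doubles between 0.5 M sucrose pulses 40 s apart. Whether my slices will follow suit is an open question. If they do, recovery should read low, particularly for larger currents, and I could wrongly call glycinergic synapses slower.

Checking costs almost nothing. I'll null pipette capacitance, step down 5 mV 100 ms before each stream, and divide the step by the peak transient current. I'll log both resistances and their ratio by synapse type. Any rise calls for isotonic runs in fresh cells to test my delivery and patch stability.

Then I'll weigh current (I) times uncompensated resistance (R) against driving force (V). For sizeable errors, I'll first try compensation readjusted before each stream. I'll also recompute each point as I/(1 − IR/V), in magnitudes, before subtracting steady current and integrating.

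Unless errors are negligible, I'll report only relative recovery at 25 s. If rises or errors differ between types, I'll claim only differences that outlast the recalculation.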